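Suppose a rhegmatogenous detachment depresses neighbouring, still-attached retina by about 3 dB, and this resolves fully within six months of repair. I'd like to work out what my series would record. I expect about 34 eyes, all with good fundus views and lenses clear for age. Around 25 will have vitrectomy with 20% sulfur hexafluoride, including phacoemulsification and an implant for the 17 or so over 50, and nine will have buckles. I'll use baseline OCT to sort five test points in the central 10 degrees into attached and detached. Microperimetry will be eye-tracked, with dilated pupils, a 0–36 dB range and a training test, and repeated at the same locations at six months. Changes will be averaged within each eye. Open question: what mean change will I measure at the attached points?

I start with a true recovery of 3 dB and ask what else changes between visits. The obvious candidate is the lens, since about half the eyes receive an implant that could improve light transmission. To supply 3 dB across the series, surgery would have to add about 6 dB in each of those eyes, which would imply substantial cataract. These lenses are clear for age, the pupils are dilated, and extra transmission brightens the background as well as the stimulus. My rough estimate is a gain of 0.5–1 dB in those eyes, or 0.25–0.5 dB overall.

Pulling the other way, the eight or so vitrectomised eyes that keep their lenses could develop opacity. They are younger, though, and six months is early. Even a 1 dB loss in each would lower the overall mean by only about 0.25 dB.

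I also wonder whether points near the detachment edge could be misclassified, letting the much larger recovery of detached retina leak in. That would need fluid to advance between OCT and testing, or points to straddle the border. With closely timed examinations and eye tracking, I would expect few to be affected.

I therefore expect a mean improvement of about 3 dB at the attached points, perhaps a few tenths more, which the 0–36 dB range should comfortably accommodate. Comparing eyes with and without implants is a useful check, but the gain should mainly reflect retinal recovery.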